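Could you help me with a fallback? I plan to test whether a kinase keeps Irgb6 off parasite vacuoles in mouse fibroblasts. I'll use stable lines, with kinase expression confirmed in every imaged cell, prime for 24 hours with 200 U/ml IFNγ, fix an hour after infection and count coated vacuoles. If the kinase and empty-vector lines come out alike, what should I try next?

Most people would first blame cells that fail to express the construct, but your cell-by-cell confirmation covers that.

I'd look at how hard you are driving the response that you hope to see change. When a system has far more capacity than its output requires, much of that capacity can go unmissed. Biochemists meet this when testing how the protein APC stimulates the tagging of β-catenin for destruction. With the enzymes at full strength, so much is tagged anyway that APC looks feeble until the reaction is deliberately slowed.

Your drive comes from IFNγ, which sets the supply of Irgb6 and its partners and can probably provide more than the kinase can cope with. Counting adds another ceiling, because a vacuole stripped of much of its coat is still called coated. Both push you towards abandoning a real inhibitor.

So try much less cytokine, and measure brightness. Inhibition that is invisible at 200 U/ml can emerge below about 3 U/ml and be clearest around 0.3. Those figures rest on limited work with one kinase, so find your own window by giving control cells 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Take the lowest dose with reliable loading, another on the slope and your usual one. At each, compare active kinase, inactive mutant and vector, checking that Irgb6 expression matches. Pick 20–40 vacuoles per condition per experiment by phase contrast, and record their background-subtracted intensities at one unsaturated exposure.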